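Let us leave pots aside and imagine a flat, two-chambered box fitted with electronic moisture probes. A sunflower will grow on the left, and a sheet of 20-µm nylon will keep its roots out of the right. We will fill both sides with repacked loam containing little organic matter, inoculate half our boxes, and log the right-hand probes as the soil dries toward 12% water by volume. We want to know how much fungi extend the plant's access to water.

You will be tempted to credit the fungus with the gap between the curves. In quartz sand near 11–12%, water crosses that sheet freely. In drying loam the sheet holds it back, even with soil pressed against it, so hyphae may just be compensating for our partition.

First, then, dry fungus-free columns with and without mesh at matched rates, reading tensiometers 1.25 cm above and below the mesh position. If mesh enlarges the potential difference, derive expected moisture for both arrangements from the retention curve, and plot your probe readings against both.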